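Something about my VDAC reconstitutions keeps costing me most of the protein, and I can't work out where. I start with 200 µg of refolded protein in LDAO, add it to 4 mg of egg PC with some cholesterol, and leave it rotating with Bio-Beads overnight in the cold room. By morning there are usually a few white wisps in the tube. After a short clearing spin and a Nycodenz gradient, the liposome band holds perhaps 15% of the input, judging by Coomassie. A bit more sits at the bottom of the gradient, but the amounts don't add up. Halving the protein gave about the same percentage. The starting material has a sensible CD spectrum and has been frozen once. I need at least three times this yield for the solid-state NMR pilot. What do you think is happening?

Most likely the VDAC is aggregating as the LDAO is removed, before it can insert. The wisps fit that, and your clearing spin would discard the evidence. Adsorption to the Bio-Beads or tube is the next candidate. The unchanged percentage at half the protein argues against the liposomes being full. A misfolded fraction is also possible, since CD can look sensible with soluble aggregates present.

Do one small run and account for everything on a gel: input, mixture before the spin, clearing pellet, every gradient fraction, and hot SDS washes of the beads and tube. Include an input dilution series, and match the lipid and Nycodenz where possible, since both distort bands. Check the pellet for lipid too, because the wisps could be clumped, protein-rich membranes that you are throwing away.

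If the pellet is mainly protein, improve the mixing and slow the detergent removal. Fully solubilise the lipid first, for example in octyl glucoside or cholate, and incubate it with the protein for 30 to 60 minutes. Add washed beads in three or four portions over several hours, totalling about 20 to 30 mg wet beads per mg of detergent, with the first portions at room temperature. Try one tube without cholesterol, which can hinder insertion and come out of solution itself.

If the protein is on the beads, use fewer and shorten the contact, or switch to dialysis with the beads outside the bag, allowing several days for LDAO. If the pellet holds both lipid and protein, skip the clearing spin and float the whole mixture. Should every condition fail, run the thawed stock over size exclusion and use only the fresh, monodisperse peak.

I'd compare these at 50 µg each before committing more protein. Threefold looks plausible if one step accounts for most of the loss. For the NMR sample, then work down from your 20:1 lipid to protein mass ratio towards 2:1, or lipid will take up most of the rotor.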